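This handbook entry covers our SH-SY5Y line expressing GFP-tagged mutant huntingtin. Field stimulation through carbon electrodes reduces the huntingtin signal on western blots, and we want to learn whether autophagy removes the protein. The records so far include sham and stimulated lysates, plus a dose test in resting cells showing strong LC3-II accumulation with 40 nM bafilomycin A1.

LC3-II in bafilomycin-treated cells can sink almost to vehicle levels during electrical stimulation, so a dose test in resting cells cannot certify the block. Support for this comes from one laboratory, so check our line directly.

1. Plate huntingtin cells for vehicle and bafilomycin, each sham or stimulated. Add empty-vector cells if possible, because overexpression can alter the response.
2. Apply 40 nM drug for six hours and stimulate through the last two, so that inhibition faces the real experimental conditions.
3. Lyse immediately, because markers could accumulate again during recovery.
4. Blot LC3-II against a loading control. Treat p62 as secondary, because it shifts less.
5. Confirm accumulation in sham dishes, then calculate (stimulated drug − stimulated vehicle) / (sham drug − sham vehicle). This shows how much of the drug's effect survives.
6. If the ratio is well below one relative to replicate variation, record the block as unverified. Huntingtin loss counts against autophagy only when inhibition demonstrably persists through stimulation.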